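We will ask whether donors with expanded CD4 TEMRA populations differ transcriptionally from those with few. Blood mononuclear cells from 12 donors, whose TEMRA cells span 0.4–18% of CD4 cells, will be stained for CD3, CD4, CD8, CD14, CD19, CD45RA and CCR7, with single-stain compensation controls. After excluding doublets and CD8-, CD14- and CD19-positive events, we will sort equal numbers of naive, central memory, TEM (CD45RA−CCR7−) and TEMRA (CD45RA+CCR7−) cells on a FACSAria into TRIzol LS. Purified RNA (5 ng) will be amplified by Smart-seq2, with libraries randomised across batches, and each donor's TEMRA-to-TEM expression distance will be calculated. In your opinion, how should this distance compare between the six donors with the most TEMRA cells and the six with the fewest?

Let's start with what fills the TEMRA gate. Large CD4 TEMRA populations usually reflect clonal expansion after repeated antigen exposure, often to cytomegalovirus, and are rich in cytotoxic cells. Small populations tend to contain fewer of these and more cells resembling ordinary TEM. Sorting equal numbers preserves that difference in composition.

Could impurity reverse the comparison? At 0.4%, a little spillover from naive cells could form an appreciable share of the gate and push the profile away from TEM. But it would have to rival a strong cytotoxic programme across several donors. With a conservative CCR7 gate, we would more likely see a narrowed gap, and we can check CCR7, LEF1 and SELL against our naive samples.

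We might also worry that rare cells give noisier libraries, inflating distance. Equal cell numbers and a fixed 5 ng input largely remove that asymmetry, provided we start with enough blood.

So we should expect a larger TEMRA-to-TEM distance in the six donors with the most TEMRA cells, driven by higher GZMB, PRF1, GNLY, ADGRG1 and CX3CR1 and lower CD27 and CD28. The other six should sit closer to their own TEM, with some overlap between groups.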